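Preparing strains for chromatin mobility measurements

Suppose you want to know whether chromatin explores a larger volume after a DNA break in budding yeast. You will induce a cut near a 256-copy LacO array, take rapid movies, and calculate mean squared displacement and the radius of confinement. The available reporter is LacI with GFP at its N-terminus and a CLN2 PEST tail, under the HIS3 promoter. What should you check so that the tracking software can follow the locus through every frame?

Replace that reporter with degron-free GFP-LacI expressed from the weak REV1 promoter. The PEST fusion produces a reassuringly dark nucleus, but in budding yeast its spots have only about a fifteenth of the brightness that the stable reporter gives against a comparable background.

This loss carries through to the mobility estimate. Faint spots drop out of tracks, and their fitted positions jitter. The jitter adds an offset to the mean squared displacement and, if left uncorrected, inflates the apparent radius of confinement. Turning up the illumination brings faster bleaching and more light damage, which is especially unwelcome in a study of DNA breaks.

If the degron is indispensable, relocate GFP to the C-terminus of LacI. At low expression, expect spots about five times brighter and less than half the previous background. This is a real improvement, although it is not known to equal stable protein.

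A mobility assay does not ordinarily need the degron, so put the stable REV1 construct into both the cut and uncut strains before collecting movies.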